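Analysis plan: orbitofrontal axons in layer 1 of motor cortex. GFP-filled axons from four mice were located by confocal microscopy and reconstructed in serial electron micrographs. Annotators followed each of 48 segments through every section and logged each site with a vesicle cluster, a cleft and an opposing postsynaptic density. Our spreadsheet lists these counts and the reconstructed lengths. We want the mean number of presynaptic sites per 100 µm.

The usual calculation divides count by length, and it can mislead when the things counted are swellings in a fluorescent fill. Such swellings may have no synapse, and synapses between them go unseen. Those counts need multiplying by the fraction of swellings that are synaptic and dividing by the fraction of sites detected. Both fractions differ among reports and have to be checked locally.

Our counts, however, come from synaptic ultrastructure examined along each entire segment. Fluorescence served only to find the axons. An empty swelling never entered the spreadsheet, and a synapse on a thin shaft did. Ordinary division is therefore appropriate.

1. For each mouse, we will sum the logged sites, N, and the reconstructed lengths in micrometres, L.
2. We will calculate 100 × N / L for that mouse.
3. We will show all four values and their mean, with a confidence interval that treats the animal as the sampling unit.

We will report the result as presynaptic site density for this projection in layer 1, with no correction factor.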